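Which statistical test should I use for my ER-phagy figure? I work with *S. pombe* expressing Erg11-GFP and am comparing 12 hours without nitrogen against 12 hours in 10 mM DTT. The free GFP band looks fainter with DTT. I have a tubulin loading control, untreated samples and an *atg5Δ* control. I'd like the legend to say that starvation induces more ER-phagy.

No test on those bands can establish that claim. DTT can hamper proteolysis inside the vacuole, leaving delivered Erg11-GFP uncut. It could therefore induce more ER-phagy and still give the fainter band. Tubulin checks loading and *atg5Δ* checks autophagy dependence, so neither detects this.

Put an *fsc1Δ* strain, which accumulates unfused autophagosomes, through the same three conditions. Fix with 1% glutaraldehyde and 4% potassium permanganate for thin-section EM. Score double rings, meaning autophagosomes with a membrane ring inside, in over 50 consistently selected cells per condition. Report them per cell. Counting every autophagosome would mix in bulk autophagy.

The rings' ER origin is inferred, so include *fsc1Δ yep1Δ*. Labs disagree about that deletion's selectivity, and losing double rings supports specificity only if ordinary autophagosomes remain.

Also image GFP delivery to Cpy1-mCherry-marked vacuoles in fusion-competent cells, then rank by capture and delivery. Evidence for reversed rankings is limited and no correction factor is established, so let these measurements decide. Readers using *S. cerevisiae* should measure delivery, because its DTT response bypasses autophagosomes.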